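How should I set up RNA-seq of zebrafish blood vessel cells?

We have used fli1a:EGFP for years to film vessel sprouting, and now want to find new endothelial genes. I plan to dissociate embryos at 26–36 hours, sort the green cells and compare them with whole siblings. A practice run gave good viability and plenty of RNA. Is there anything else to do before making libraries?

First establish what else your line labels. At the microscope you recognise vessels by shape, whereas a sorter takes everything bright enough. The fli1a reporter also marks pharyngeal arch mesenchyme and some blood cells. Fly workers face the same problem with btl, a standard tracheal imaging enhancer whose activity in amnioserosa, lateral ectoderm and endoderm survives any correction for its familiar midline expression. Subtracting one known extra tissue leaves all the others.

1. If you need endothelial specificity, consider a narrower enhancer, or require two colours that overlap only in vessels. Either choice needs the following checks too.

2. Image your exact line from head to tail at high gain, throughout your collection window. Write down every fluorescent tissue.

3. Make a small sort with loose, intermediate and strict gates. Measure sorted-to-whole-embryo ratios by qPCR for endothelium (such as cdh5), each additional labelled tissue (such as dlx2a for arches), and a tissue you found to be dark.

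4. Read those ratios together. An exclusive marker rises by roughly p/f, where p and f are the endothelial shares of RNA in the sort and the embryo. If f were 0.05, a pure sort would give twentyfold. Expression elsewhere, or signal compression on arrays, reduces this, so one marker cannot establish purity. Lingering dark-tissue markers suggest carryover, which stricter gates may reduce. Arch markers rising as much as vessel markers suggest that you need a different label.

5. After sequencing, group genes into bins about 0.5 wide in log2 signal. Where in situ annotations exist, count the genes in each bin recorded as vascular, ubiquitous, elsewhere or unexpressed. This shows how much of each signal range belongs to other tissues. Some supposedly unexpressed genes may simply have been missed by staining.

6. If enrichment remains modest, describe the sample as EGFP-positive cells and stain candidates before calling them endothelial. Such a mixture is still useful for ranking candidates or comparing mutants with controls, and the line remains fine for your movies.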